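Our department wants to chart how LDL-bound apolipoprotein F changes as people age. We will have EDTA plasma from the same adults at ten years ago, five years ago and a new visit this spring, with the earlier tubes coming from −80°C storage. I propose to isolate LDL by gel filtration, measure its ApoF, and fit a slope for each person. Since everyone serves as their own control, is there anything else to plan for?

Yes, because each person's younger samples are also their longest frozen. ApoF gradually leaves the LDL peak at −80°C, and little remains after years, so storage alone could produce a steep rise with age.

Widen the ApoF assay to cover everything from before LDL until past albumin. Stored plasma develops a peak at about 96 kDa, likely shed from LDL, which you can locate with size standards. First compare a ten-year tube with fresh EDTA plasma, both with normal triglycerides. Seeing that peak only in the old tube supports adding it in. Then total concentration times fraction volume over the LDL and 96 kDa peaks, and divide by the plasma volume loaded.

This is the best available estimate for the old visits, but it is not established that it matches what fresh plasma would have given. Your slopes therefore cannot cleanly separate aging from storage.

Report those slopes as exploratory estimates. For your main analysis, compare people of different ages at the spring visit, and fractionate their plasma within two months.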